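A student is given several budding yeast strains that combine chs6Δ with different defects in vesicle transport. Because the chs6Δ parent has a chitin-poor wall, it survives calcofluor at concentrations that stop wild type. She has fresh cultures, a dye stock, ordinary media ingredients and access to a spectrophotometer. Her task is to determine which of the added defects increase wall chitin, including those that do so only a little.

Screen on pH 7.0 synthetic complete plates with around 50 µg/mL calcofluor, and verify the hits chemically.

**Question 1. Why is this preferable to YPD with extra dye?**

YPD can mislead her twice. At 50 µg/mL, a strain with somewhat more chitin may appear completely resistant. At 100 µg/mL, a transport mutant may be inhibited although its chitin is unchanged. Synthetic medium can expose the small increase without the harsher dose, possibly because cells make more chitin on it.

**Question 2. How should she set up and read the plates?**

She sterilizes a 900 mL mixture of 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar. To the cooled agar she adds 100 mL sterile 0.7 M potassium phosphate, pH 7.0, since calcofluor precipitates in the unbuffered medium. Dye goes into all but the comparison plates.

These conditions rest on a handful of observations in one background, so she tries them first on wild type, chs6Δ and three chs6Δ double mutants: apl2Δ (strong suppressor), apl6Δ (weak suppressor) and apl1Δ (nonspecific control). The right dose is the lowest that sets apl6Δ apart from the parent without inhibiting apl1Δ.

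She then spots tenfold dilutions beside these controls and examines them after two and three days at 30°C. Any strain that repeatedly lags behind chs6Δ because of the dye goes forward, even if it looks resistant on YPD.

**Question 3. What establishes that chitin has returned?**

A direct measurement does, and she should include unclear negatives. She treats 35–50 mg of cells with 6% KOH at 95°C for 90 minutes, washes the pellet, and incubates it with chitinase at pH 6.0 and 37°C for 18 hours. She develops the color with borate and dimethylaminobenzaldehyde and compares absorbance at 570 nm with 0–2 mM N-acetylglucosamine standards. Chitin in nmol/mg is (mM × µL of digest) / mg of cells. Expressed relative to wild type, it must exceed the chs6Δ value across independent experiments. Dye sensitivity alone does not count.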